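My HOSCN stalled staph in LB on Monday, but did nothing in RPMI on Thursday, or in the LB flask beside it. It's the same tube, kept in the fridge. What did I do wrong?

Your HOSCN almost certainly decomposed in the fridge. It is unstable even when cold, so a prep should be used within an hour or two. The LB flask is the giveaway: the same medium worked on Monday and failed on Thursday, which points to the tube. It also means you haven't really tested RPMI yet.

For the repeat:

- Make a fresh batch while the cultures are growing, and keep it on ice in the dark. If you make it with lactoperoxidase, add catalase to clear leftover peroxide, then remove the enzymes with a 10 kDa spin filter.
- Measure it with TNB just before dosing, using 14,150 M⁻¹ cm⁻¹ at 412 nm and two TNB per HOSCN. Assay the old tube too if you still have it, and expect little activity.
- Run LB and RPMI side by side at Monday's cell density, each with a buffer control. Include half and double Monday's dose, since the effective concentration can differ between media.

Fresh stock may well stall only the LB culture, because staph can be much less sensitive to HOSCN in RPMI. If so, stay with LB, or titrate higher in RPMI and check the pH. RPMI with bicarbonate turns alkaline when shaken in air, which weakens HOSCN, so use 5% CO2 or bicarbonate-free RPMI with 25 mM HEPES. If neither stalls despite a good assay, dose at a lower OD, because dense cultures clear it quickly.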